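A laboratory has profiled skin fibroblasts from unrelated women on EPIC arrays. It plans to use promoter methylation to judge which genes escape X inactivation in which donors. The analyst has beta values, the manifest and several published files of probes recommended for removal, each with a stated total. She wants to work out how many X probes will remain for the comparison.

A probe reports methylation through binding and single-base extension. A variant near its tip can therefore change the signal and mimic a difference between donors.

Exclusion lists are made by overlapping probe positions with a variant catalog. A probe gets listed only if a qualifying variant lies under it and that variant was among the records searched. If X records were absent, no X probe is listed, however many are affected.

It follows that the estimate

X loss = X probe count × array-wide exclusion fraction

is unreliable, since the fraction is dominated by autosomes. The quantity needed is

X loss = number of unique IDs in both the list and the manifest's X set.

Compute this for every file. Cross-reactivity comes from sequence alignment, so its coverage can differ: Chen 2013 lists cross-reactive X and Y probes but no polymorphic ones.

Treat zero as absent coverage and choose a recent EPIC annotation containing X. Above 1% allele frequency, about 150–180 X probes is typical for the 450K, but EPIC requires its own count. Subtract the union of flagged X probes to get the remainder. Lists define polymorphism differently, so none establishes how many probes are truly affected.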